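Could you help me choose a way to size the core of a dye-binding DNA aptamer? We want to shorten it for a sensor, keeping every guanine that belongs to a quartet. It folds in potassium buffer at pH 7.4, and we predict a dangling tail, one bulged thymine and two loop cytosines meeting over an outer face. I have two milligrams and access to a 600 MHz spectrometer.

Imino integration is the natural method, but one face of your core may touch a group whose charge fluctuates. Such fluctuations shift the frequencies of surrounding nuclei, and at an awkward rate they wash the peaks out altogether.

Your cytosines could form such a group by pairing. There is a modified quadruplex whose C•C-capped quartet is missing from neutral imino spectra, probably through protonation exchange, so that four layers read as three. I can only suspect this in your aptamer, but it would lead you to trim essential guanines.

To find out, fold one sample and titrate it at 25 °C through pH 7.4, 6.5, 5.8, 5.0 and 4.5, with no further annealing. Simply lowering the temperature may leave the loops moving. Look for imino area that grows, probably below pH 6, while the aromatic pattern and conformer ratios hold. A wholly new pattern suggests another fold, whose count you can't use. Otherwise, count by area at the fullest point, four protons per quartet, and identify the guanines through H1–H8 NOEs before cutting anything.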